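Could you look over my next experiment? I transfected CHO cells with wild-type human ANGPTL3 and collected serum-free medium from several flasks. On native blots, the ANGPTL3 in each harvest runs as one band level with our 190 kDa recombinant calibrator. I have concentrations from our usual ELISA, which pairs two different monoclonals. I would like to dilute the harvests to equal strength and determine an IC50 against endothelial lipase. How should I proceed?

Go ahead with those ELISA values. They would exaggerate the inhibitor in human serum, where much of the ANGPTL3 seems to circulate as inactive monomer. Your material comes from cultured cells, and your native blots show that it is trimeric like the calibrator, so that mismatch does not arise.

Bring the harvests to one concentration, then dilute serially in medium from mock-transfected cells to keep the background constant. Include that medium alone as the uninhibited control. Measure lipase activity in replicate, fit a four-parameter curve, and report the IC50.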